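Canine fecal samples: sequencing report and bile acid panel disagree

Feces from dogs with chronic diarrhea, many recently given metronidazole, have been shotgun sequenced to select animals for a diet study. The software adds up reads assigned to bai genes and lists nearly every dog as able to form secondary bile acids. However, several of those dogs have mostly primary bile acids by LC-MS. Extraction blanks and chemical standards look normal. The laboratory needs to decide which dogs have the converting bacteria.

**Likely cause.** The total is probably dominated by baiA, baiB, baiCD, baiF and baiH. These belong to large enzyme families, and bacteria without the pathway can apparently supply matches to every one. The same pattern occurs in human short bowel stool. A majority vote among the genes would preserve the error.

**Remedy.** Replace the total with a decision based on baiE.

1. Break the report into eight gene columns. Finding those five in dogs without baiE, baiG or baiI supports this diagnosis.
2. Widen the database before trusting any absence. Include Peptacetobacter hiranonis, an important converter in dogs, together with Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea AM58-8 and Eubacterium c-25. Let decoy homologs compete for the reads.
3. Realign, initially at 80% identity over 30 amino acids, with a minimum of two independent fragments for each gene. Do not rescue missing hits merely by lowering identity, because baiE-like genes also exist outside complete operons.
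4. Accept dogs that have baiE and at least one of baiG and baiI, checking for the five widespread genes as well. Score dogs with none of the three as negative, whatever their former totals.
5. Hold the rest for alignment review. If selection cannot wait, use baiE alone, since genuine converters may lack a supporting gene.
6. Check the depth behind each negative. Expected fragments equal read pairs × carrier fraction × gene length / genome length. Seven million pairs yield about one fragment of a 500 bp gene from a 3.5 Mb carrier at 0.1%, which is too little to exclude it.

**Confirmation.** The marker rule comes from sparse human data and needs checking in dogs. Compare the revised calls with LC-MS, expecting substantial deoxycholic and lithocholic acids in positives. Free cholic acid demonstrates only bile salt hydrolase activity.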